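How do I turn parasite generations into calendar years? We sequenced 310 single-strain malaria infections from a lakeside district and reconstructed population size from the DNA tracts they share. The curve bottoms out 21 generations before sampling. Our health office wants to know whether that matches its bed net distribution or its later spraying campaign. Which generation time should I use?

Don't date that minimum without independent evidence. Immediate relatives share tracts younger than 1.5 generations, which can depress IBDNe estimates around generation 20 even when called correctly. Excluding those tracts removes much of the dip in simulations, but field data don't reveal tract ages. Requiring longer tracts retains them while degrading older estimates. Divide each pair's total shared length by the map length, then rerun after pruning at several thresholds reaching 0.25 to 0.5. This proxy is unvalidated and findings differ between labs, so check it on simulated smooth histories.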